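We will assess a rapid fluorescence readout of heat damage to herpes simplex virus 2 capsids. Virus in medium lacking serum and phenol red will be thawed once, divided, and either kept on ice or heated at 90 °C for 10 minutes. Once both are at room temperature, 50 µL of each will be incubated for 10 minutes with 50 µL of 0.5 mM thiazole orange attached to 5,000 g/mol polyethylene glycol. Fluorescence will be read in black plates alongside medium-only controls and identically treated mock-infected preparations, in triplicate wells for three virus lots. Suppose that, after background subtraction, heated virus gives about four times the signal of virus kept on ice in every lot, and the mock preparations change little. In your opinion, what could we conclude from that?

The obvious reading is that heating opens the capsids and exposes viral DNA, which makes thiazole orange fluoresce on binding. The rise repeats across three lots, and the small change in mock preparations argues against heated medium or ordinary cell debris as its source.

That reading would be in trouble if the probe slipped through transient pores and stained DNA inside intact capsids. However, a 5,000 g/mol PEG coil is roughly 4 to 5 nm across, which is large for capsid openings, and in intact virions it must also cross an envelope, all within ten minutes. More decisively, free entry would make both samples bright and pull the ratio towards one. Any slight leakage would raise the signal from the iced sample and understate the contrast, so it cannot explain a fourfold rise.

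The straightforward interpretation therefore holds. The assay reproducibly distinguishes virus heated at 90 °C from unheated virus, and the increase reflects viral DNA made accessible by capsid damage.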